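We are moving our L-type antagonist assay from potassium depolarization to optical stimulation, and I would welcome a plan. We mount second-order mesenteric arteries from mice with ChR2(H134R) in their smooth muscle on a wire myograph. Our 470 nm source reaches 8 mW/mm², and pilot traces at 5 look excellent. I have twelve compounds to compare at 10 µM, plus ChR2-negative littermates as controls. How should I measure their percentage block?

An artery expressing ChR2 can contract almost fully in bright light even when its L-type channels are completely blocked. Calcium entry through the opsin is the likely explanation, though the evidence is pharmacological. Your pilot setting could therefore hide most of a compound's effect. Sustained bright light also makes these cells more alkaline, and your littermates cannot reveal either artifact.

Begin by putting a light meter at the vessel's position. Make sure the source is stable as low as 0.01 mW/mm², fitting neutral density filters if necessary.

Next, collect plateau tensions between 0.01 and roughly 7 mW/mm², with fine steps under 0.2. Hold each level for about seven minutes, because the slow phase has a time constant near two minutes. Add 1 µM nifedipine, establish that KCl now does almost nothing, and collect the series again.

Describe each dataset with T = Tmax/[1 + (EL50/I)^s]. Here Tmax is maximal tension, I is irradiance, EL50 gives half-maximal tension and s sets steepness. From the fits, compute the blockable share, 1 − T(blocked)/T(control).

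The decisive step is to locate the highest irradiance where that share remains about 95%, and run your assay below it. Accept a modest contraction. Mesenteric vessels can need severalfold more light than aorta, so do not borrow a setting from another vessel, line or rig. If yours lies above 0.1 mW/mm², first verify that intracellular pH holds throughout an exposure.

Now test the twelve compounds on fresh segments, calculating inhibition as 100 × [1 − T(compound)/T(vehicle)]. Run nifedipine each day, and turn the light down if much force persists with it. Check that your compounds survive the illumination.

Finally, confirm promising compounds by measuring calcium currents. Drugs aimed at TMEM16A, TRPM channels or IP3 receptors can also suppress these contractions, so lost tension alone does not identify the target.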